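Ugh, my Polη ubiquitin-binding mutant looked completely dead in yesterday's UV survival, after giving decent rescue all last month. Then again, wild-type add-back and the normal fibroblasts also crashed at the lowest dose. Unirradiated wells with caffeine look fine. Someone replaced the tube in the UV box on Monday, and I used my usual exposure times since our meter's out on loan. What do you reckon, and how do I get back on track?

My money's on the new tube giving a much higher dose. Germicidal lamps fade with age, so times that suited the old one can overdose with its replacement. Both positive controls crashed while the unirradiated caffeine wells were fine, which points to the irradiation. Yesterday's run says nothing about your mutant, and gives you no reason to doubt last month's rescue.

First, compare the tube's label with the old one or its order record. A different wattage changes the output, and a 254 nm tube replacing a UVB one would be far more lethal. Check too whether the shelf moved or a filter or mesh was left out during the swap.

Then borrow a meter for ten minutes, with a sensor matching the wavelength. Warm the lamp up for 10 to 15 minutes, measure at cell height, and recalculate your times. A reading of 100 µW/cm² equals 1 J/m² per second. If your lowest dose takes less than about five seconds, increase the distance or add mesh, and time exposures with a card shutter, keeping skin and eyes covered.

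If you can't get a meter, run a pilot with wild-type add-back and uncomplemented cells at zero, 1/16, 1/8, 1/4, 1/2 and all of your old lowest exposure, with the usual caffeine. Match the survival to last month's curves to get an approximate conversion factor. Keep the PBS rinse, residual volume and lid removal the same as before, since medium and plastic absorb UVC. Seed spare plates now so that the full experiment can follow promptly.

Should the controls still crash at a measured, correct dose, make fresh caffeine and compare UV with and without it, because an overly strong batch could sensitize cells while sparing unirradiated wells.

Once the controls separate normally again, repeat with the mutant. New tubes lose output fastest over roughly their first hundred hours, so measure before each run when the meter's back.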